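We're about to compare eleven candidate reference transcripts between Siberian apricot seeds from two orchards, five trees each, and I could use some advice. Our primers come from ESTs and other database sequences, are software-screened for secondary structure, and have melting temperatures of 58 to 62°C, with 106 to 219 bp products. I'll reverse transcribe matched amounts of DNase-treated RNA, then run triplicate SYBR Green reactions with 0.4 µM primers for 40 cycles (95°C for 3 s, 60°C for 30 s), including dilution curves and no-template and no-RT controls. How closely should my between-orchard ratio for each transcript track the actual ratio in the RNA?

Each transcript must first survive extraction and be copied into cDNA. Some is lost at both steps, but a proportional loss shared by the orchards cancels in the ratio. Seed oils, polysaccharides and phenolics can inhibit the enzymes, yet a twofold error would require one orchard's samples to yield consistently half as much signal. That is unlikely with the same tissue and preparation, and the dilution curves would expose appreciable PCR inhibition. Residual genomic DNA is covered by the DNase and no-RT controls.

The cDNA must then be primed. Database sequences may differ from these trees, but a mismatch shared by both orchards largely cancels. A damaging variant would need to lie near a primer's 3′ end and be much commoner in one orchard, which is conceivable for an occasional assay but unlikely across the panel. The short products suit the fast cycling.

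Finally, product becomes fluorescence, and SYBR Green also reports dimers and off-target products. These would have to contribute a substantial share of the signal at threshold to matter. Reference candidates are generally abundant and cross threshold well before dimers emerge, while no-template wells and dilution linearity would flag most trouble. An end-of-run melt curve is a cheap confirmation of a single product.

The measured ratios should therefore track the actual RNA ratios closely, to within roughly 20 to 30%, or a few tenths of a cycle. Each should be calculated per matched RNA input using that assay's measured efficiency. Twofold differences should be evident, whereas differences near 1.2-fold may not be resolved.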